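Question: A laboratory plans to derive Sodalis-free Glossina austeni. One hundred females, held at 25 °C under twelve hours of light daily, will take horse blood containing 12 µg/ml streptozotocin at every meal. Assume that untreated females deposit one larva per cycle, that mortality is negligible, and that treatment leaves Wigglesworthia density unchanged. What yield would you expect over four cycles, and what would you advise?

Model answer: The tempting calculation treats the survival of an obligate symbiont as proof that its host can reproduce. However, an ingested drug has at least two ways to reduce fertility: it can remove a microbe that the animal needs, or it can damage the animal. A symbiont measurement addresses only the first.

Here, unchanged Wigglesworthia leaves the condition of the ovaries unknown, so 400 larvae may be a serious overestimate. In the related G. morsitans morsitans, streptozotocin at 2.5–20 µg/ml produces ovarian atrophy and halts deposition after the first cycle without lowering Wigglesworthia. The cause is probably direct toxicity. If G. austeni responds similarly, which needs testing, the yield will be no more than 100, all from cycle one.

The laboratory should pilot much lower concentrations, because continuous feeding at 0.5 µg/ml gives Sodalis-free offspring in G. morsitans morsitans without sacrificing fecundity. Groups should receive doses close to that value from emergence and throughout reproduction, alongside an untreated group. Larvae per surviving female must be followed through the second cycle or beyond, since a first deposition does not show that fertility will last. All pupae should be kept by cycle, and the offspring tested by qPCR and culture. The full run should use the lowest concentration that delivers both cleared offspring and sustained breeding.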